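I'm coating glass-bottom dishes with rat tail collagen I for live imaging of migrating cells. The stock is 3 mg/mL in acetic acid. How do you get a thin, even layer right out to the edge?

Make the glass wettable first, since patchy edges usually mean the solution is pulling back. Plasma treat for 30 to 60 seconds, or use 1 M HCl for 15 minutes and rinse thoroughly with sterile water.

- Dilute the stock 1:60 to 50 µg/mL in cold, sterile 20 mM acetic acid. Neutral buffers encourage fibrils and clumps.
- Add about 250 µL for a 14 mm glass well or 500 µL for 20 mm, guiding it around the rim with the tip.
- Leave it covered and level for an hour at room temperature.
- Rinse three times with PBS and keep it wet until seeding, as drying can leave rings.

If the rim still coats poorly, flood the whole dish bottom with 1.5 to 2 mL to move the meniscus off the glass.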